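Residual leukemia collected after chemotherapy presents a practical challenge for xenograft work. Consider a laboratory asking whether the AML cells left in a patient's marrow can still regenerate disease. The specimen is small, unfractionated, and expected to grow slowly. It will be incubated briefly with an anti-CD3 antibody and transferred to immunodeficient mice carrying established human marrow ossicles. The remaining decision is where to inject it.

Unfractionated marrow contains T cells, and their control by the antibody OKT3 can depend on delivery route. After injection into an ossicle or bone, they may cause graft-versus-host disease before weak AML establishes. When OKT3 is the sole safeguard, use 1 µg per million cells for 15–30 minutes and inject intravenously without washing. Ossicles are colonized about equally well, even without irradiation. Reserve local injection for physically T-cell-depleted preparations. Because the evidence is slight and results differ between laboratories, verify control by tracking human CD3 separately from leukemia markers each month.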